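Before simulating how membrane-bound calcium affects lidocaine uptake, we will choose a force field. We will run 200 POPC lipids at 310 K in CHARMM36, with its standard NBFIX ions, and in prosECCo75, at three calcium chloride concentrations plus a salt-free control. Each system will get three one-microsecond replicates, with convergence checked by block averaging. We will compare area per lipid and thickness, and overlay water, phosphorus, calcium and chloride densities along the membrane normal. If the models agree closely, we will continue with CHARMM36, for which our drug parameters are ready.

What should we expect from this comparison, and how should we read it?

Fairly close agreement would be unsurprising. Both models are designed to curb excessive calcium binding, CHARMM36 through pair-specific NBFIX terms and prosECCo75 through scaled charges, and they share much of their lipid description. Area and thickness will probably change only modestly with salt. The bilayer is large enough for these measurements, and the salt-free controls separate baseline differences from calcium effects. Slow ion exchange could hamper convergence, but three microsecond replicates with block averaging should expose a serious problem.

The greater risk is that a difference important to lidocaine would be invisible in the chosen outputs. Area and thickness respond weakly to sparse binding, while a density profile records the depth of calcium without showing what it touches. A fully hydrated ion sitting among phosphates can occupy nearly the same depth as one that has shed water and bridges two lipids, especially after membrane fluctuations broaden the peaks. Because NBFIX penalises particular close contacts, whereas charge scaling weakens electrostatics more generally, the models could produce matching profiles through different kinds of binding.

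Whether they do is uncertain, but it would matter. Calcium that occupies phosphate oxygens and links neighbouring lipids could compete with protonated lidocaine and obstruct insertion, while loosely associated calcium would act mainly through the surface potential. Matching overlays would therefore establish similar accumulation, leaving the mechanism open.

Keep the simulations as planned, but add calcium coordination to the decision rule. From the same trajectories, count the water, phosphate and carbonyl oxygens in each interfacial ion's first shell, and derive the fractions bound through water, bound directly to one lipid, and bridging several. If these also agree, continue with CHARMM36, treating the agreement as consistency rather than proof of accuracy. If they differ, run the central lidocaine comparison in both models before attributing any change in uptake to bound calcium.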